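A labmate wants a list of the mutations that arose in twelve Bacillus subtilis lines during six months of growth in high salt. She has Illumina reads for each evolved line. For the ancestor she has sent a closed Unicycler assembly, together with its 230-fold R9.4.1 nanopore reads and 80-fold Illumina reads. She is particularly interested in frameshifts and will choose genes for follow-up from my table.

Any wrong base in the ancestor could appear as a mutation shared by all twelve lines, so the reference comes first. Polishing it only with short reads would probably leave dozens of errors, many in repeats where those reads map ambiguously.

I will run medaka once on her assembly, using the model that fits the basecaller, then four rounds of NextPolish with the ancestor's Illumina reads. Between those steps there may be thousands of errors, largely homopolymer indels that would look just like her frameshifts. I must never call variants against that file. Provided Illumina coverage is even, NextPolish should bring the total down to a handful. If she cared only about substitutions, the gain would be smaller and I might finish with Polypolish or POLCA.

I cannot assume the same gain in every species, so I will also finish a version without medaka and examine the differences in both read sets. Then I will call variants, including the ancestor's own reads as a control, and inspect anything shared by every line.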